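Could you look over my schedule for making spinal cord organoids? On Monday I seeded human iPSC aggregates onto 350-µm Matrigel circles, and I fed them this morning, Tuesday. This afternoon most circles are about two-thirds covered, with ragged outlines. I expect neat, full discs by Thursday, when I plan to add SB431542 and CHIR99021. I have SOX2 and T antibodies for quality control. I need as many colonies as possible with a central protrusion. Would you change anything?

Waiting for neat, full discs is the usual instinct, but islands that are confluent at induction mostly become domes. Start this afternoon. Your colonies are already in the right window, at least about half covered with bare matrix still showing. If any coverslip has filled, reseed with fewer cells.

Give 10 µM SB431542 and 3 µM CHIR99021 for three days, replacing the medium daily. The center and edge should segregate on day two, and upward growth should follow during day three.

Your antibodies cannot tell you whether the timing was right, because domes usually develop a SOX2-positive center and T-positive edge too. Take confocal side views and score shape separately. Count a localized rise above a flat base as a protrusion, and a bulge spanning the colony as a dome.

The density effect is mainly a qualitative observation, largely from one line. On your next run, compare roughly 50%, 70% and 90% coverage with a confluent control, and choose by protrusion frequency and height on day three.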